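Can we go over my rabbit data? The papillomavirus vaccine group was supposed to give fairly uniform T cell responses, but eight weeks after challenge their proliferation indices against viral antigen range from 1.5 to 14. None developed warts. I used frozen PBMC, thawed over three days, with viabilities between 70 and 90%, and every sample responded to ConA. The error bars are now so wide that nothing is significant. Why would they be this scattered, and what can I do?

My best bet is that much of the spread is real, although you should exclude a thaw effect first. Eight weeks after challenge, you are measuring vaccine memory plus any boosting from the challenge itself.

- The rabbits may have controlled the virus differently. Those that blocked it immediately would get little boost, while those that cleared a subclinical infection could respond strongly, all without warts. Compare pre-challenge cells and test an early protein absent from the vaccine, such as E1 or E2. A response to that, or viral DNA at the challenge sites, would support infection.
- Outbred rabbits differ in MHC and responsiveness. If the ranking was similar before challenge, this is the likelier explanation, and you should analyse each animal's change from baseline.
- The index may be magnifying background differences, since halving the unstimulated counts doubles it. Check whether the spread persists in background-subtracted values.
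- Thawing may have weakened some samples. ConA is strong enough to work even when antigen presentation is impaired, so it doesn't clear the samples at 70% viability.

Start by plotting each index against thaw day, viability and unstimulated counts. Then rerun two high and two low responders together, with equal viable cell numbers, at least triplicate wells and an irrelevant antigen prepared the same way. If the ranking holds, the difference probably lies in the animals. If it doesn't, repeat the set with groups balanced across thaw days, or use fresh blood if the rabbits are still available.

For the analysis, show individual animals and compare log-transformed indices with Welch's test, reporting geometric means and confidence intervals. Keep the low responders in. Challenged controls can develop their own T cell responses, so pre-challenge samples give the cleaner comparison for immunogenicity.

Provided your controls developed warts, your main result is protection, which you can test with Fisher's exact test. Check neutralising titres too if the vaccine contains L1 or L2, since antibody could explain protection in the low responders.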